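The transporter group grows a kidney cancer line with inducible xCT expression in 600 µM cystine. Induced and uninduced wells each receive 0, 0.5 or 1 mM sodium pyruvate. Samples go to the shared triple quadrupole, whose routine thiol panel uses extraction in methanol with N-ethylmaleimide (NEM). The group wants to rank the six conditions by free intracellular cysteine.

1. Extract saline-washed cells in 80% methanol without NEM. Pyruvate holds cysteine reversibly as a thiazolidine, 2MTDC. Even 0.5 mM NEM draws that cysteine back out, so the routine panel reports free plus bound cysteine on any instrument.
2. Rank conditions by 1DC and 3GC. Living cells form these irreversibly from free cysteine and the triose phosphates, so extraction does not reset them.
3. Make standards by incubating 2.5 mM labelled cysteine with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate, respectively, for one hour at 37°C. Quench with ten volumes of NEM extraction solvent.
4. Optimise transitions from m/z 194.0 in positive mode and match HILIC retention, because carboxyethylcysteine shares this mass.
5. Normalise extracts to cell volume, spike equally and compare unlabelled-to-labelled area ratios. These give fold changes, never concentrations.
6. Measure 2MTDC before spiking, since the standards carry NEM.
7. Check triose phosphates and spent medium, because precursor supply and export also move the conjugates.
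8. Validation is limited, so confirm that both conjugates rise with medium cystine before trusting the ranking.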